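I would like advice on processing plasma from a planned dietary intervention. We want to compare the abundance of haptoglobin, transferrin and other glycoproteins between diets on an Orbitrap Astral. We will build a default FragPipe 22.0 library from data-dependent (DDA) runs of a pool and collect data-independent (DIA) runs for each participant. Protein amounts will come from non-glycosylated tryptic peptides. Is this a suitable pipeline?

Yes, it is. Library building becomes a concern when the analytes are intact glycopeptides. FragPipe 22.0's default glyco-N-DIA workflow leaves nearly half of the glycopeptide identifications from enriched plasma out of its library, and the DIA search then cannot find them. Someone seeking glycoform coverage should search narrow-window DIA directly in Byonic.

Your proteins carry glycans, but the peptides you will measure do not. Their quantification does not depend on any glycoform reaching the library, so that loss cannot affect your comparison.

Search the pooled DDA runs with ordinary protein settings, apply your usual false discovery rate filters, and build the default library. Match each participant's DIA run against it. Check peak quality and the agreement between replicate injections as you normally would, then normalize the runs and combine peptide intensities into protein quantities. Use those quantities to compare the diets, and keep the pipeline as you have planned it.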